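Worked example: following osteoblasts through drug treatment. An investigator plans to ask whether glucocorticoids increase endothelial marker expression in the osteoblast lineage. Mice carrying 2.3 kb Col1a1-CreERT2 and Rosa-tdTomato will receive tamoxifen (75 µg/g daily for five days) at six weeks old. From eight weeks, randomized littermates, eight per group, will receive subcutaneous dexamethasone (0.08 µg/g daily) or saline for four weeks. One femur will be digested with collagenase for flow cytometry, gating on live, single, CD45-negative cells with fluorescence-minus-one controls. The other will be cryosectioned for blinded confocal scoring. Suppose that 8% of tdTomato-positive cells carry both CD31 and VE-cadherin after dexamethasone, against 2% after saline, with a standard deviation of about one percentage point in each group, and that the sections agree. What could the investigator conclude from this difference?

An osteoblast labelled at six weeks keeps its tdTomato whether it stays active, flattens into a lining cell or becomes an osteocyte. Tamoxifen has largely cleared by the time treatment begins, so both groups start with essentially the same labelled population. The cell then experiences four weeks of daily glucocorticoid pulses or saline.

At harvest, it is stripped from its matrix and held in warm collagenase among damaged vessels. It could mount a stress response or pick up endothelial membrane fragments that pass a singlet gate. However, a digest allows little time to make and display two new surface proteins, and either artefact would have to be much stronger after dexamethasone to add six percentage points. More decisively, cells in the sectioned femur never undergo digestion and show the same difference. Close contact with vessels can confuse confocal scoring, but it is unlikely to produce a matching error.

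The cell might also die during treatment, since glucocorticoids can promote osteoblast apoptosis. That could enrich a pre-existing double-positive population without any cell changing its expression. To move from 2% to 8% this way, however, roughly three quarters of the marker-negative labelled cells would have to disappear while all the positive ones survived. Such a loss is unlikely at this modest dose and would be conspicuous in the sections, where labelled cells per bone surface can be counted. Some enrichment is possible, but it is unlikely to explain most of the effect.

The investigator could conclude that dexamethasone increases the proportion of Col1a1-lineage cells carrying both CD31 and VE-cadherin, by about six percentage points or fourfold, and that this difference exists in the intact bone. Increased endothelial marker expression in the lineage is the likeliest reading. Whether these cells become functional endothelium, and whether the drug acts on them directly, remain separate questions.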